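A clear halo on milk agar marks a Pseudomonas colony as a cooperator that helps digest protein. But the halo mainly reports one enzyme, and living on milk protein takes a second. Some mutants make normal halos while relying on neighbours for that second enzyme.

In fly testes, cones of actin travel along sperm bundles, wrapping each sperm in its own membrane. Cones can also travel normally and leave the wrapping undone, so watching them overstates success. Both tests observe one requirement and credit the whole process.

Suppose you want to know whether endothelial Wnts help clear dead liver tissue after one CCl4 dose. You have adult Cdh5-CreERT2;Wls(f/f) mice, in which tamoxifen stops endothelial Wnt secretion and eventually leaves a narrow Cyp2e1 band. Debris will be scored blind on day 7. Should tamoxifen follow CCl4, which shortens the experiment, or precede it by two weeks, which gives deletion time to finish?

The second schedule also trusts a single requirement. Cyp2e1, which activates CCl4, corresponds to the halo or moving cone, and cell death to the finished job. Judging by the stain would overestimate damage, and a liver that never held debris would appear to have cleared it superbly.

Mice that lose endothelial Wls beforehand can have no detectable injury despite residual Cyp2e1. Other zonation mutants show reduced or unchanged injury, so measure it in every genotype. Unlike the bacterial and fly cases, a better assay won't suffice, because you also need a lesion to follow.

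1. Give CCl4 on day 0, while zonation is normal.
2. Follow with three consecutive daily tamoxifen doses.
3. Treat Cre-only controls identically, and include both genotypes without CCl4.
4. Confirm similar day 2 ALT/AST rises, supported by histology on days 3–5.
5. Attribute differences in debris to clearance only if initial injury matched.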